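See the head of ATP synthase running alone on a blue-native gel, and you might announce that the cell failed to assemble the enzyme. Yet the blue dye, which supplies the charge for separation, can itself pull the head off. Swap detergents all you like, and that possibility remains.

Or take photosynthetic membranes from cyanobacteria. We add EDTA to release proton backpressure and make them work faster, but it also lifts off their light-collecting antennae. In weak light the rate levels off, and we mistake that for a natural ceiling. Twice, then, a reagent does its job, breaks a frail attachment besides, and leaves us underestimating what the cell had.

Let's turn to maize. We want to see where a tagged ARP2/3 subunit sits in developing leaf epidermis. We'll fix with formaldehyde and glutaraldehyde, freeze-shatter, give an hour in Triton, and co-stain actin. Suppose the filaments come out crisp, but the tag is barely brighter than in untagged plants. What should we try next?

Crisp filaments tell us that antibodies can enter. So ask what might have left. Our dye, our EDTA, is Triton, and our detachable piece is ARP2/3. We could end up reporting that these cells have almost none.

Some of you will suggest dropping Triton for saponin, much as one drops the blue dye. That is untested. Others will object that ARP2/3 resists 1% Triton in microsomes. It does, and it can still wash out of aldehyde-fixed pavement cells. What is known to help, on qualitative evidence, is MBS, which links amines to thiols.

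So start again with fresh leaves. Give them 20 minutes in 400 µM MBS, then an hour in 200 µM MBS plus 2% formaldehyde and 0.5% glutaraldehyde, with 0.05% Triton throughout. Keep out Tris, glycine and thiols, which consume the crosslinker. Then wash, shatter and permeabilise in 0.1% Triton. Because we only suspect extraction in maize, run leaves without MBS alongside, and look for a stronger tag signal in the crosslinked, actin-positive cells.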